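Reading hastily, I'd have taken steady mood ratings as proof that mood clips keep influencing decisions. In fact, a new clip before each block goes on shifting the ratings while its pull on choices shrinks sharply. Nobody knows why. The general point is that I can keep delivering a treatment and still lose its effect.

Now for my supplement experiment.

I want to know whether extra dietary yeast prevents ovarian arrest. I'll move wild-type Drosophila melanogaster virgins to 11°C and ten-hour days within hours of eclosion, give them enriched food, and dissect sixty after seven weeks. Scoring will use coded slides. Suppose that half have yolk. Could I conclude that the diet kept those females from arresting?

I'd be reading a first response from the far end of a long exposure, when it may have worn off unaided. My seventh week resembles the last block of choices, and my temperature log resembles the reassuring mood ratings. I could easily credit yeast with something that happens on ordinary food.

So I couldn't conclude that. Nor can I copy the psychologists' remedy of measuring at the very start, because about half of chilled females have yolk at one to two weeks anyway. It is rarest near three weeks and reappears in about half by six to nine, with no rewarming.

I'll run ordinary and enriched food side by side, taking four vials of ten per diet at weeks 0, 1, 2, 3, 4, 6 and 9, and scoring stage 8 or later. If yeast prevents arrest, the supplemented females should keep their yolk through the window in which this strain's controls have least.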